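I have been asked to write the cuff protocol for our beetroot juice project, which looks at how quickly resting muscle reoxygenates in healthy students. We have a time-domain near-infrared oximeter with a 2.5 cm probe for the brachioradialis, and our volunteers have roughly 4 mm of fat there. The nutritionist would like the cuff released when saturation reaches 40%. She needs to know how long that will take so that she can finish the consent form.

My first instinct is three minutes, from a 70% baseline falling about 10 points per minute. But that rate belongs to some clinical continuous-wave monitors. The displayed slope depends on the tissue sampled and the algorithm, so I cannot borrow it or derive ours from muscle oxygen consumption. Nor does deeper sensing mean that ours will fall faster.

For a time-domain setup like this, I should start from about 4 points per minute. Time to target is (baseline − target) / rate, so (70 − 40) / 4 gives 7.5 minutes. Rates of 3 to 5 give six to ten minutes, assuming the fall stays linear. That is a lot to ask of volunteers.

I will propose a fixed three minutes instead, expecting a minimum near 58% and recovery at about 1 point per second. These values have a narrow evidence base, so I will pilot them before the form goes out. I will confirm that the finger pulse disappears, fit the first minute's fall, and fit recovery from release to the baseline crossing.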